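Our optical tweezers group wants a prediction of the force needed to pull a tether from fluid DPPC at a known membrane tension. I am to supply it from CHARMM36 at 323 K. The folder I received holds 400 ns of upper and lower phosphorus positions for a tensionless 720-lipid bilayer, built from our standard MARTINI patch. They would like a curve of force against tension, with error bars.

The force at tension σ is f = 2π√(2κσ), so everything rests on the bending modulus κ. Can this patch deliver it from leaflet correlations?

Its side is L ≈ 15 nm, giving wavevector magnitudes of 0.42, 0.59, 0.83 and 0.93 nm⁻¹. I can use only those below 0.9qd, where qd marks leaflet decoupling. MARTINI's qd of about 1.1 nm⁻¹ admits all four. CHARMM36's 0.82 admits two, which cannot determine three parameters even with endless sampling.

I will therefore build 1,800 lipids and plan a much longer run, aiming for 5% in κ and hence about 2.5% in force. From the Fourier amplitudes of the phosphorus surfaces, I will compute C(q) = Re⟨h₊h₋*⟩ and fit L²q⁴C/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴], adjusting κ, the tilt modulus κθ and qd together.

Support for that size is slim, so I will confirm that my fitted qd still admits four magnitudes. Differences between equivalent wavevectors and between fit ranges will set the error I carry into the force curve.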